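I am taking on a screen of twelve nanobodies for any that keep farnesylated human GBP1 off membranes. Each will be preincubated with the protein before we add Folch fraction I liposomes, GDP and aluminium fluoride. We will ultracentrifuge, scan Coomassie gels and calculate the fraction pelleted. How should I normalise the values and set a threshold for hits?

I would ordinarily call the untreated pellet 100% bound. That equates heaviness with attachment, which fails for anything that grows into large particles by itself. The reference may then represent a different reaction from the one I want to inhibit.

Activated GBP1 forms discs and stacks that sediment on their own, and with Folch it can favour these over coats, regardless of the negative charge. My hits could simply be polymerisation blockers. Worse, a nanobody that stopped only membrane binding would leave the pellet intact and be discarded.

So the baseline comes before the threshold. Reports on this unexplained lipid preference conflict, and I'll check it by comparing our Folch with brain polar lipid extract, using 10 µM protein and 0.5 mg/ml lipid. Polar extract should give coats, but changing lipid won't cure the ambiguous spin. I'll read FRET from Alexa Fluor 488 on GBP1 to 0.5% rhodamine-PE in the vesicles, and confirm coats by negative stain. On the verified lipid, the untreated rise upon activation becomes 100%, and hits must reduce it well beyond the scatter of those controls.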